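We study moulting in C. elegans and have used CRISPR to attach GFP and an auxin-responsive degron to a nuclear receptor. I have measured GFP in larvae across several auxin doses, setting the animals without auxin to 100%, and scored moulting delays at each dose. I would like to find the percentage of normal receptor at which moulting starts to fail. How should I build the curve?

A tag's signal reports only on tagged animals, so it cannot show whether tagging changed the protein's abundance. Your 100% could lie above or below normal, and the threshold would be wrong by the same factor. The shift cannot be reliably predicted, so calibrate the axis first.

Raise the untagged parent, with the same TIR1 background, alongside independent edited lines, both on and off auxin. Collect at least three biological replicates by developmental stage, as the strains may develop at different speeds. Measure normalised receptor levels by targeted mass spectrometry of peptides common to both forms, or with a native antibody.

Let B be the untreated edited level divided by the untreated parental level. At each dose, let r be the treated edited level divided by the untreated edited level, and check that GFP gives a similar value. Plot moulting against W = B × r, with error bars. If B were 0.5, an apparent threshold of 40% would really be 20%.

Score moulting in every group. Auxin should leave the parent's receptor level and development unchanged, while delays in untreated edited worms would point to the edit itself.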